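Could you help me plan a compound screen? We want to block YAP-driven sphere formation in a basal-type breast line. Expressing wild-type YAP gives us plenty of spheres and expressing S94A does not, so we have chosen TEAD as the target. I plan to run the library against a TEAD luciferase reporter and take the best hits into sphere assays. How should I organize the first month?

Spend it checking the target. S94A loosens YAP's association with SRF as well as TEAD, and TEAD loss can increase spheres that this mutant fails to induce. Your screen could therefore pursue the wrong protein.

Give vector and wild-type YAP cells either control shRNA or shRNA covering all their expressed TEADs. Verify that CYR61 and ANKRD1 drop, then compare how many spheres YAP adds over vector in each background. If the gain disappears and the cells stay healthy, start screening. If it holds or grows, test SRF depletion before buying compounds.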